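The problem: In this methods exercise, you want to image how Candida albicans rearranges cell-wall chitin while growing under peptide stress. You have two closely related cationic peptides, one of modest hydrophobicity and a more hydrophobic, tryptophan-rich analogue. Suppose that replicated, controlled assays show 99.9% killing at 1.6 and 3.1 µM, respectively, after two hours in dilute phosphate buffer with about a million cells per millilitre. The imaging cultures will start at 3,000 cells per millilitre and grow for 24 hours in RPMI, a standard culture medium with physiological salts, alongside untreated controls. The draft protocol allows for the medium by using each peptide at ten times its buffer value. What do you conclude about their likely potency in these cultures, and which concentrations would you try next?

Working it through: Let's start with what the tenfold allowance assumes. Using 16 and 31 µM treats the medium as charging both peptides the same penalty, so that the less hydrophobic one stays about twice as potent. But would the buffer results look any different if their penalties were wildly unequal? I don't think so. In dilute phosphate, electrostatic attraction can bring almost any sufficiently cationic peptide onto the cell, hiding differences in how else it binds. The gap is also only about one dilution step.

In RPMI, sodium screens that attraction and divalent cations compete for surface sites. A peptide relying mainly on charge can lose far more than tenfold. Tryptophan, as general membrane chemistry tells us, anchors well at the bilayer interface, and that contribution largely survives salt. So the apparent runner-up could easily become the stronger peptide.

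Could the smaller inoculum rescue the first one? There are roughly 300 times fewer cells to soak it up, but that helps mainly when peptide depletion limits killing, and it cannot restore weak binding. Serum binding would count against the hydrophobic analogue, but no serum is mentioned. Aggregation or sticking to plastic might still weaken it, so I wouldn't promise a reversal. And over 24 hours, survivors can regrow, which makes a two-hour kill a poor guide to either dose.

That matters for your pictures. At 16 µM, the first peptide might leave normal chitin simply because it is inactive, while 31 µM of the analogue might leave nothing growing. Untreated controls wouldn't tell you whether that contrast reflected different wall responses or just different effective doses.

My moderately confident bet is that the tryptophan-rich analogue will be more potent in RPMI, and that the other may barely inhibit at 16 µM. I would drop the shared multiplier and run each in twofold steps from 0.25 to 128 µM, using the actual imaging medium, vessels, inoculum and duration. Then image each at concentrations giving similar partial growth inhibition, starting around half its own newly measured inhibitory concentration.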